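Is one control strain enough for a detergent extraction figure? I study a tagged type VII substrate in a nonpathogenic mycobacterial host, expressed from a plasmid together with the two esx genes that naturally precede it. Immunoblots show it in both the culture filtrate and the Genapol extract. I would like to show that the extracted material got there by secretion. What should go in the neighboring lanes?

Best answer: One can be enough, and your first choice should be the same plasmid lacking both esx genes. Leave the promoter and the substrate's ribosome-binding site, reading frame, motif and tag untouched.

People usually mutate the secretion motif, but such a mutant can lose its filtrate band and keep a full-strength Genapol band. Calling that band background would discard your result. Deleting the pair can eliminate both bands without eliminating production.

Load whole cells, filtrate, extract and extracted pellet for each strain. The control passes when the substrate is readily detectable in cells and missing from both filtrate and extract. Extra intracellular accumulation is unnecessary. Include a lysis marker and endogenous surface proteins, such as PE_PGRS proteins if your host has them, to verify cell integrity and extraction.

A lingering extract band calls for a mutant of the responsible secretion system, since chromosomal esx copies, pair-independent export or nonspecific extraction could each produce it. This advice has narrow, qualitative support, so run every fraction and verify exposure by immunostaining intact bacteria.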